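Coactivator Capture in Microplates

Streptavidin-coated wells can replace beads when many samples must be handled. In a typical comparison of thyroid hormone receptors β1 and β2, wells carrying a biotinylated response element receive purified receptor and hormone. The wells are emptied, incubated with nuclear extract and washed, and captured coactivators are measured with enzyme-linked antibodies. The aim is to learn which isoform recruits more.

Choose receptor amounts by coactivator signal, because equal DNA binding can conceal optima several-fold apart. Recovery may drop as receptor rises, even when the DNA is unsaturated and free receptor has been aspirated.

Give each isoform a row of twofold dilutions and a receptor-free well. Complete every assay step under final conditions, detecting an established coactivator of both. Subtract the blank and adopt each row's smallest amount with a near-maximal reading, extending the dilutions if an end well is best. The decline rests on limited evidence from beads, so inspect each new plate assay for it.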